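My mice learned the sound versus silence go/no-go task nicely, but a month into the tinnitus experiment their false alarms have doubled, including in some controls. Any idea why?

My best bet is that the discrimination is drifting because the contingencies changed, since tinnitus would not explain the controls. If errors in silence now go unpunished, or silent probes are rewarded, mice learn that responding is always worthwhile. In order, I would check these:

1. Look for weakened stimulus control, which usually builds gradually across sessions. Restore the training timeout and trial mix, and keep unreinforced probes to about 10% of trials.
2. Compare weights and water or food intake with baseline, because overly motivated mice respond to everything, especially early in a session. Ease the restriction or give a little reward beforehand.
3. Record inside each box during silent trials, including ultrasound. Speaker hiss or a new fan can spoil the silence, and an oversensitive sensor can log false responses.
4. Check ABRs if hits have also fallen, particularly in C57BL/6 mice, which lose high frequency hearing early. Use a lower frequency or louder cue if needed.

The quickest separator is to plot hits and false alarms by date, box and time within session. A sudden step or one bad box suggests equipment, while both rates creeping upward suggests a looser response criterion.

Retrain until controls hold baseline for three sessions, treating all groups alike. Retraining can teach exposed mice to call their tinnitus silence, so keep it brief and compare against concurrent controls. Afterwards, keep a mild, intermittent penalty for errors in silence, or the drift may return. This need not erase tinnitus-like licking in rats, but is less certain in mice, so check that salicylate still raises false alarms on your schedule.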